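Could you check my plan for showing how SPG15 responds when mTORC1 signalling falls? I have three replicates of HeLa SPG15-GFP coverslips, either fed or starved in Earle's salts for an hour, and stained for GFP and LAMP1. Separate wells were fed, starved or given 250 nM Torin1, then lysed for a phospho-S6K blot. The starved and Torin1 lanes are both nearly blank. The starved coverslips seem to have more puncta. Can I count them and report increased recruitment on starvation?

Yes, go ahead. Trouble arises when drug-treated cells stand in for starved ones in the imaging, because mTOR inhibitors trap mTORC1 on lysosomes and send SPG15 below its fed level. Your Torin1 went only into wells for the blot. The imaged cells were simply fed or starved, and starvation releases mTORC1, so the ordinary reading applies.

Count LAMP1-positive SPG15 puncta per cell using identical settings, including cells with none. Divide the starved mean by the fed mean for each replicate, and report ratios consistently above one as starvation-induced recruitment.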